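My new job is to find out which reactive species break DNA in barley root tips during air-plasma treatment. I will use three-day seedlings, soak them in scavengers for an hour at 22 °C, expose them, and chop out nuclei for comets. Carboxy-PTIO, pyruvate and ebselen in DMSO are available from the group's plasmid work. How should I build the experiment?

These tools are moving from a purified molecule into living tissue, and I will judge them by a kind of injury that tissue can suffer for many reasons. An additive that causes such injury masks whatever it prevents. Plasmid work gives no warning, having no metabolism, membranes or nucleases to disturb. If a soak harms my roots, I could cross off exactly the species I am looking for.

I know that carboxy-PTIO can protect plasmid almost fully and yet cause about 60% comet damage in lymphocytes without any plasma. The mechanism isn't established, and results in other cells are mixed, so for barley I have only a reason to check. Concentrated DMSO harms cells too. An apparent lack of protection will mean nothing until I know what each soak does alone.

I'll begin with unexposed roots in each scavenger and each solvent, at working concentration for the full hour at 22 °C, beside buffer and a positive control. Anything above buffer by more than replicate scatter gets a shorter or weaker soak and a fresh plasmid test, or gets replaced. Those that pass go into three independent exposure series with matched vehicles, each retaining its own scavenger-only roots at time zero.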